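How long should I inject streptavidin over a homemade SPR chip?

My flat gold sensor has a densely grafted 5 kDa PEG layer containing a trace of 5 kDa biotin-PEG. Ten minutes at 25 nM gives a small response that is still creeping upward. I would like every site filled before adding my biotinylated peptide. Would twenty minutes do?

Probably not. Equally long neighbouring chains bury sparse biotins, which can slow association to around 10²–10³ M⁻¹s⁻¹. Occupancy follows 1 − exp(−kCt), so twenty minutes could fill just a few percent, however much protein flows past. Rebuild the layer with 3 kDa background PEG so that the 5 kDa tether protrudes. If you must keep this chip, start with micromolar streptavidin. Those constants are inferred from particles, so titrate your own surface in tenfold steps and compare its peptide binding with that of a saturated chip made with the shorter background.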